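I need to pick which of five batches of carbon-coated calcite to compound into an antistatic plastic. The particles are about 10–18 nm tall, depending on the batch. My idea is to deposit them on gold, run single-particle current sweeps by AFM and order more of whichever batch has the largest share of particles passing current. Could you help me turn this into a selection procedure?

First find out whether uncoated calcite would pass your screen. Some setups register current on insulating particles at tip heights up to roughly 20 nm, far beyond tunnelling, conceivably from leakage between tip and substrate. You could end up buying the smallest particles regardless of their coating. The limit is not the same in every lab and may lie well below your sizes.

Sweep uncoated calcite of matching heights with the same tip, force and substrate, confirming conduction on bare gold at both ends of the run. Record the contacting tip's height for every sweep. If the uncoated particles give only noise, screen as intended.

Otherwise, measure uncoated calcite and gold particles from below 10 nm to about 40 nm. Plot slope near zero bias against tip height, with bare gold as the maximum. Count coated particles only at heights where calcite stays at the noise and gold stays high.

Shortlist batches that conduct in that range. If none reaches it, hold the order and choose by the resistivity of small compounded test pieces.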